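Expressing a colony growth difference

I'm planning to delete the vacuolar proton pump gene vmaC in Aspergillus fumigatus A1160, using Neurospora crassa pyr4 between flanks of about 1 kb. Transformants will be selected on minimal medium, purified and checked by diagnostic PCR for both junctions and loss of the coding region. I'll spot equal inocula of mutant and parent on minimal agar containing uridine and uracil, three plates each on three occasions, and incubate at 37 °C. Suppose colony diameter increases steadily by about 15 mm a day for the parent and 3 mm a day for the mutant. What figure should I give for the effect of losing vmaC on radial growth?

Let's start with what else transformation could do. Protoplasting might leave a stray mutation, or the cassette might disturb a neighbour. But A1160 is deficient in nonhomologous end joining, both junctions are checked, and we would need an accident that cuts growth fivefold. That is unlikely, whereas severe slowing is just what we expect from losing vacuolar acidification. Complementation would confirm the attribution.

Next, pyr4 makes our mutant a pyrimidine prototroph while the parent remains an auxotroph. Uridine and uracil largely remove that difference, and 15 mm a day shows the parent is growing well. Any remaining limitation would slightly understate the defect.

Finally, the agar's pH and trace metals matter more to a pump mutant than to its parent. That sensitivity is part of the phenotype, so we specify the medium. Using steady slopes also keeps delayed germination out of our estimate.

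We should report an approximately 80% reduction in radial growth rate on supplemented minimal agar at 37 °C, giving its pH. Halving the diameter rates gives 7.5 mm a day for the parent and 1.5 mm a day for the mutant, which therefore extends at one fifth of the parental rate.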